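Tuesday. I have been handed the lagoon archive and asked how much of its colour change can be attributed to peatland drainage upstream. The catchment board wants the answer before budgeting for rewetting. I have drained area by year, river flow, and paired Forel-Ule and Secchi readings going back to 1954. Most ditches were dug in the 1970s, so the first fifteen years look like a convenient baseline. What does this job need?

My first instinct is to regress colour on drained area. But early crews may have carried only the Forel set (1-11), and adding Ule (12-21) would create browning that I would blame on ditches. So I will first count each year's readings of 12 or more at Secchi depths of roughly 2 m or less. Where almost none appear, although comparable samples from full-scale years predict many, I will exclude the whole period, documented kit change or not. If that removes my baseline, I will model transparency and tell the board why.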